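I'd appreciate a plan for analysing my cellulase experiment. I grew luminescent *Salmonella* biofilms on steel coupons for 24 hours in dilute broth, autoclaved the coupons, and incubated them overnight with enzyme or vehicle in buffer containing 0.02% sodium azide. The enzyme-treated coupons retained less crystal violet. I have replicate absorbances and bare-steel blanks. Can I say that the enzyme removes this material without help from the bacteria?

Your coupons were autoclaved before treatment, so the cells could not respond. Preservative-level azide misleads when it is expected to silence a living biofilm, which can require concentrations of several percent. Here it only discourages contamination, and no titration is needed. Subtract the blanks, calculate percent remaining as 100 × enzyme absorbance / vehicle absorbance, and report the variation across independent replicates. A consistent reduction supports removal without bacterial metabolism. Describe the material as autoclaved biofilm, since heating can alter the matrix.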